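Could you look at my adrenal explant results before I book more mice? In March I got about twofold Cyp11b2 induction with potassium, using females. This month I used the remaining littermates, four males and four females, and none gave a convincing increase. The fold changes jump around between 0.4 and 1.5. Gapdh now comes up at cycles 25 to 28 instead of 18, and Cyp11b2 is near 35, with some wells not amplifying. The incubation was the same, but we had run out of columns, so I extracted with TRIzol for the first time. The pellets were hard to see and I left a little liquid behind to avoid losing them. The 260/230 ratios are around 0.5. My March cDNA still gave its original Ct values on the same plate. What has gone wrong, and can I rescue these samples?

This looks like an extraction problem, so hold off on booking mice. Gapdh is seven to ten cycles late, equivalent to roughly 100 to 1,000 times less template, while the March cDNA shows that the qPCR works. The leftover liquid and low 260/230 suggest guanidine, phenol or ethanol carryover inhibiting reverse transcription, possibly with RNA loss too. With Cyp11b2 near 35, the fold changes are noise and say nothing about induction or sex.

Rescue is worth trying from the RNA. Measure it with a fluorescent assay, since phenol inflates absorbance readings. Then reverse transcribe one or two samples neat and diluted tenfold, alongside March RNA if available. Dilution should cost about 3.3 cycles, so a much smaller shift or an earlier Ct indicates inhibition.

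Clean up two samples first, using a low-elution-volume column. Alternatively, add 0.1 volume of 3 M sodium acetate, 15 µg GlycoBlue and 2.5 to 3 volumes of ethanol. Leave overnight at -20°C, spin cold at full speed for 30 minutes, and wash twice with 75% ethanol. Respin, remove the last droplet and briefly air dry.

If Gapdh returns to about 18 to 20 at your March input, process the rest. Otherwise, the RNA is probably lost or degraded, and I would repeat with columns. Any saved medium can still show whether aldosterone rose. Analyze rescued samples by sex and book females for any repeat, since male mouse explants may show no Cyp11b2 induction after a small potassium rise, even with good RNA.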